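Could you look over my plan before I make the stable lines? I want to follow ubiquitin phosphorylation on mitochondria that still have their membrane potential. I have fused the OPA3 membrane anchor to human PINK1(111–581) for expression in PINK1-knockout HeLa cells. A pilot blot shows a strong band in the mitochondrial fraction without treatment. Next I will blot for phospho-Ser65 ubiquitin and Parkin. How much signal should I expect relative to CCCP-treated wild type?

Expect little or none, even if you add CCCP. Your strong band shows that the protein accumulates, but activation appears to require engagement with the TOM import complex, which your anchor bypasses. Such fusions have been reported to recruit Parkin, but that could reflect high expression or feedback amplification and does not predict a phosphorylation blot.

1. Add a construct that goes through TOM. Put the HSP60 presequence on the same 111–581 fragment. It should activate upon depolarization, and it is your most useful control because it separates targeting from truncation.
2. Check both junctions. Keep everything from Ile111 onward, since residues 111–135 form a predicted helix that packs against the C-terminal extension. Slightly shorter fusions express normally but fail to activate.
3. Express both fusions at controlled levels in your knockout cells, beside wild type and kinase-inactive D384A.
4. Compare vehicle with 10 µM CCCP, starting at three hours. Confirm depolarization by OPA1 cleavage, and look for basal PINK1 cleavage as evidence of import.
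5. Blot separately for mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin. Normalize each to a mitochondrial loading control, then to depolarized wild type.

If the controls work, abundant, uncleaved PINK1 without phospho-ubiquitin is the expected outcome for your anchor. Normal accumulation and phospho-Ser228 without phospho-ubiquitin would suggest defective substrate recognition. Reduced accumulation with neither phosphorylation signal would suggest a catalytic or helix interface defect. On blue native PAGE, interface mutants lose the roughly 700 kDa PINK1–TOM complex more severely than D384A does.

The anchoring evidence comes from blots of one anchor in one cell background, and other labs' results are mixed, so run this as a pilot before committing to the lines. A blank lane cannot exclude weak activity. If you do get a signal, titrate expression and compare phosphorylation with Parkin recruitment.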